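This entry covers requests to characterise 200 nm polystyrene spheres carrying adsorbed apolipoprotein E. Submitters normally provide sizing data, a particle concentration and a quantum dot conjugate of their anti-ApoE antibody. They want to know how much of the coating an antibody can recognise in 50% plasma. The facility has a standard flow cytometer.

1. **Prepare both buffer and 50% ApoE-depleted plasma samples.** Buffer alone exaggerates accessibility. Plasma typically leaves 5–20% of the signal despite depletion, although that range has limited support and needs checking for ApoE.
2. **Begin near 10¹¹ spheres/mL, increasing until side scatter exceeds the blank.** Lone spheres are barely detectable, so each event must contain many.
3. **Threshold against probe-only medium, then lock concentration, flow and gains.** Brightness depends on how many spheres are illuminated. Confirm that 5% of the buffer signal would be measurable.
4. **Titrate probe in each medium, shaking for one hour at 37 °C.** Read unwashed, since washing can undo the screening. Compare plateaus from Hill fits of background-subtracted means.
5. **Wash a plasma-exposed aliquot, then stain in buffer.** Restored fluorescence shows that ApoE was retained.
6. **Stain another in buffer, wash, and read in plasma.** Undiminished fluorescence excludes optical interference.
7. **Assay residual free ApoE, which competes for probe.** If it is negligible and both controls pass, attribute the drop to hindered binding, probably from loosely associated proteins.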